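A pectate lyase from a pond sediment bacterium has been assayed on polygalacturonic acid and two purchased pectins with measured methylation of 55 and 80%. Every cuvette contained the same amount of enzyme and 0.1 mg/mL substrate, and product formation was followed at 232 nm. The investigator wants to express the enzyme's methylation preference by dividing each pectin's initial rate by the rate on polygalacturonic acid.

Match the substrates for chain length and measure full concentration curves before taking ratios. The reason follows from how each rate arises:

v = V·S/(K + S)

Here S is concentration, V is Vmax and K is Km. For substrates a and b, the ratio is therefore:

R = (Va/Vb)·(Kb + S)/(Ka + S)

At low S, R approaches (Va/Ka)/(Vb/Kb). At high S, it approaches Va/Vb. Methylation often changes K much more than V, so R can shrink toward one, or cross it if the substrate with lower K also has lower V.

Now allow the products to differ in length. At fixed S, to a first approximation:

Δv ≈ α·ΔDM + β·ΔMn

DM is degree of methylation, and Mn is number-average molecular weight. The second term can exceed the first, yet a simple ratio credits everything to methylation. The coefficient β is empirical and may be zero for some enzymes, but making ΔMn nearly zero removes the term either way.

Thus, measure Mn by size-exclusion chromatography against pullulan, and replace products until all three have similarly long chains. Fit rates over 0.01–2 mg/mL, then compare K and V/K, reporting only V/K if saturation is not approached.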